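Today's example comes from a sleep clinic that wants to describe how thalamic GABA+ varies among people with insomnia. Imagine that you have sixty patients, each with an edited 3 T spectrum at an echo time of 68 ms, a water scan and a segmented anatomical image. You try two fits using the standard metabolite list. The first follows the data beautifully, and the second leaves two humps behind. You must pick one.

Most of you want the first. But ask where the macromolecules went. They make up around half of that 3.0 ppm peak, and you gave them no component. GABA can fatten to cover them, taking in an unrelated bump at 3.2 ppm along the way. Your beautiful fit then partly measures the bump.

So draw the components on the group average. Does GABA spill over 3.2? Does the baseline climb under 3.0, stealing signal? A fit that does neither is preferable, humps and all.

Better still, give the macromolecules a two-proton Gaussian at 3.0 ppm, 14 Hz wide at half height. Hold the baseline stiff, report that Gaussian plus GABA, and look again, because the newcomer can spread too. Expect a modest improvement.

You can also ask whether water-referenced values, before tissue correction, rise with grey matter fraction, as GABA should. With sixty people, though, a rank correlation is uncertain by about 0.25 either way. Support for all this comes mainly from one region in healthy young adults, so let your own component plots decide.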